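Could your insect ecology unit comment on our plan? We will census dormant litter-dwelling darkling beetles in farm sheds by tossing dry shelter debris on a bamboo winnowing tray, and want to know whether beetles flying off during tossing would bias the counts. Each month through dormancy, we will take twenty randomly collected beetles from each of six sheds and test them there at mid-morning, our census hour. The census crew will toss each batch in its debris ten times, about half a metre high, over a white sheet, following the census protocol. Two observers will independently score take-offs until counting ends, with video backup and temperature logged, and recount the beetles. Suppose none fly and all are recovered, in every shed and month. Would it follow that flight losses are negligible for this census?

Let us follow a beetle from the litter to the final count and ask whether anything in the test could keep it grounded when the real census would not. Collection comes first. Many darkling beetles feign death when picked up, so handling could briefly suppress flight. However, census beetles are also scooped up and jostled, and ten tosses disturb both far more than collection does. Any ability to fly after recovering should also show, because we keep watching until counting ends.

Next we have the tray, debris and sheet. Dust might foul wings, bamboo offers crevices, and a white sheet reflects light that could encourage or discourage take-off. Yet the test follows the census protocol, with the same crew and the beetles' own debris, so these influences belong in the measurement. A beetle that hid in the weave or flew off unseen would leave the recount short, and complete recovery rules that out.

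Temperature and season could matter more, since dormant insects may regain flight as they warm or approach emergence. Testing in the sheds at the census hour avoids artificial chilling or warming, and monthly tests sample the late part of dormancy too. We need not establish that the beetles are incapable of flight, only that they rarely fly under these conditions.

Finally, we should ask how much a zero tells us. With 120 beetles a month, the rough 95% upper limit on flight probability is 2.5%, falling to about 0.5% over five months if they are comparable. Shared conditions within batches loosen those limits somewhat, but appreciable routine losses would be hard to miss.

I would go ahead as planned. If none fly and all are recovered, I am fairly confident that the risk of meaningful bias from flight is negligible for these sheds, at this hour, during dormancy. That reading concerns flight during tossing and counting, which is the question you asked and the one your test directly reproduces.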